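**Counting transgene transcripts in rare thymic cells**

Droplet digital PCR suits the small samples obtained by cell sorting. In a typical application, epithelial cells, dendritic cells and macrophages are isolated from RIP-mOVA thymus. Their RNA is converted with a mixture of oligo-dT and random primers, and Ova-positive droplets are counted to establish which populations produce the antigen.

Droplets cannot reveal which strand supplied the cDNA. As in qPCR, antisense RNA can make a population appear to express antigen. This is a possible, unproven reason why qPCR detects Ova in several RIP-mOVA subsets, including dendritic cells, but only in mature medullary epithelium in RIP-OVAhi.

Check each line regardless of promoter or tolerance phenotype. Reverse transcribe separately with the reverse primer for sense copies (S), the forward primer for antisense copies (A), and no primer for background. Subtract background, report S and S/(S+A), and confirm by sense RNA in situ hybridization.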